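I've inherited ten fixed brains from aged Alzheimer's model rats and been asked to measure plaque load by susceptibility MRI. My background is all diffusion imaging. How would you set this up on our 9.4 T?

I'd use 3D multi-echo gradient echo for quantitative susceptibility mapping (QSM) and R2*, calibrated against histology, since only larger plaques will be resolved.

- Wash all brains in PBS with azide for a week, then mount in Fomblin. Remove bubbles, which mimic plaques.
- Get as near 30 µm isotropic as signal allows, with eight monopolar echoes spanning 3 to 31 ms, TR 60 ms and a 20° flip angle, scanning overnight.
- Save each channel's complex data, because QSM needs phase.
- Drop noisy late echoes, process in SEPIA with ROMEO, V-SHARP and iLSQR, then compare referenced regional values and spot counts.

Amyloid is diamagnetic and its associated iron paramagnetic, so run DECOMPOSE and count on the diamagnetic map. Keep voxel size identical throughout, since coarser voxels lose plaques and may raise paramagnetic values, mimicking iron. Pilot one brain, cropping its k-space and reprocessing to check this in rats. Find age-matched controls if possible, and finish with amyloid and Perls staining.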